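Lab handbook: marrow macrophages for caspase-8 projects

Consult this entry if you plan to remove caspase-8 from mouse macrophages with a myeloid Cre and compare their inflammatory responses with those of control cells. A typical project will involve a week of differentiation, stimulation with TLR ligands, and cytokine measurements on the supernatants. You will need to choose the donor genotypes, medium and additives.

Begin with flox/flox marrow in 100 ng/mL M-CSF, and leave RIPK signaling intact in your main arm. This can yield deficient macrophages without necroptosis rescue. Results differ between labs and evidence on yield is thin, so run these steps as a pilot first.

1. Take about three Cre-positive and three Cre-negative donors. The recipe has worked with female C57BL/6 Casp8 flox/flox LysM-Cre mice, and other lines or drivers might differ. Flox/null marrow in L929 medium has failed, possibly because a single excision kills progenitors early and favors undeleted cells. That explanation is too uncertain to justify rebreeding by itself.
2. Culture each marrow in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF. Grow a portion in your usual medium too, since neither high-dose M-CSF nor flox/flox is a proven improvement.
3. On day 6, seed six-well plates at 1.75 million cells per well, so that genotypes are compared at equal density.
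4. On day 7, record viable yield, blot for caspase-8 and test for residual floxed allele by PCR. Use the final cells, because those escaping deletion can take over when gene loss harms survival.
5. Measure LDH, stimulate, and measure it again. Deficient cultures can show extra death even at rest.
6. Reserve 30 µM necrostatin-1 or Ripk3 deletion for parallel arms. Each suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses, so routine use can conceal part of the phenotype.

Persistent caspase-8 suggests escapers or weak Cre activity, and such cells must not be called knockouts. For poor yield or heavy death, try a Ripk3- or Mlkl-deficient background with matched controls, accepting that Ripk3 loss changes cytokine responses and may not lower resting death. When yield and deletion are good and death is modest, adopt the medium that worked, omit rescue, and confirm deletion in each batch.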